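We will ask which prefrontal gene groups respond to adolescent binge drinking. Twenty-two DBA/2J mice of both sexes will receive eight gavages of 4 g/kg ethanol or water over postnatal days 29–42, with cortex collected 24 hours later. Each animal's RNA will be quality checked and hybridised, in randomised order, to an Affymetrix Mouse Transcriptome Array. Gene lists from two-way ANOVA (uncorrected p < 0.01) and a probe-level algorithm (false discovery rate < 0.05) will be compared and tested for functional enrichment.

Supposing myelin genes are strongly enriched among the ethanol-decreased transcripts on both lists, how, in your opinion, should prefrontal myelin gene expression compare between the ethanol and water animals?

If this result turned out to be wrong, the first suspect would be false calls, since p < 0.01 across thousands of transcripts passes many by chance. But with hybridisation order randomised, noise has no reason to pick out myelin genes and push them down specifically in the ethanol animals. Their enrichment on a second, FDR-controlled list also makes a quirk of one algorithm unlikely.

The step that neither RNA quality checks nor a second analysis can see is dissection. A little underlying white matter would raise many myelin transcripts together. To create your result, though, it would have to enter the water samples more than the ethanol samples across the cohort. With the same landmarks used for both groups, it should mainly add scatter, and nothing you describe suggests such a bias. Meanwhile, your dosing falls during active prefrontal myelination, so a coordinated response is biologically reasonable.

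I would expect prefrontal myelin gene expression to be lower in the ethanol animals than in the water controls 24 hours after the last gavage, with Mbp, Plp1, Mag and Mobp among the likely contributors.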